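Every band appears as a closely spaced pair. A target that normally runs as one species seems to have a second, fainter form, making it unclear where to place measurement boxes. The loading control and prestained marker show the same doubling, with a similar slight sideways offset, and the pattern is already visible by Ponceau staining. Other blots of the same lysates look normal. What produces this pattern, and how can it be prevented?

The gel and membrane most likely shifted against each other during transfer setup, printing the same pattern twice. Protein begins to bind as soon as they touch, so sliding the membrane into place can leave a faint first impression. The doubled marker and sideways offset point to movement, and the Ponceau pattern rules out the antibodies.

Equilibrate the gel in transfer buffer for 10 to 15 minutes if your system calls for it, so that it finishes changing size. Lay the membrane down once, starting at one edge, and hold the stack steady while gently rolling out bubbles. If it lands crooked but covers the lanes, leave it. If it must move, use a fresh membrane.

The other possibility is a loose sandwich that slips on closing or during transfer. Suspect this if nothing was repositioned or the problem follows one cassette. Replace flattened sponges or add filter paper until it is snug, and try another cassette if that fails. On a semi-dry unit, lower the lid straight down and leave it closed.

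For quantification, rerun the samples, because the ghost may take an uneven share of each band. This blot can still show whether the target is present, but the second band is no evidence of another form.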